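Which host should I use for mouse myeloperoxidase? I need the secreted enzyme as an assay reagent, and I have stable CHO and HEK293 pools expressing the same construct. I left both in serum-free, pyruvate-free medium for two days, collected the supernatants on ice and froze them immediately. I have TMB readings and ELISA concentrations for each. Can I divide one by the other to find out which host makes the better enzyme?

Your enzyme spent two days without peroxide scavengers. Cells and illuminated medium produce hydrogen peroxide, which permanently inactivates myeloperoxidase while leaving it detectable by ELISA. Damage varies between hosts, so your ranking could be backwards.

Repeat in darkened complete medium with catalase, renewed daily. Titrate from about 0.5 µM until activity per antigen plateaus in both hosts, and add 50 nM at harvest. Catalase consumes assay peroxide, so capture the myeloperoxidase on antibody-coated wells and wash before adding TMB. Few lines have been tested, so confirm the benefit against catalase-free cultures.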